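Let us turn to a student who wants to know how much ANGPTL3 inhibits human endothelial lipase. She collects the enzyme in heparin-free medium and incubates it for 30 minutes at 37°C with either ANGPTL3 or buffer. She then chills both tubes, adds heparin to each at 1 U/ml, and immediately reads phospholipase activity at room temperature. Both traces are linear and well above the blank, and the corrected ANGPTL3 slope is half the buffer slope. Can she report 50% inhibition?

Look at when the heparin went in. She added it to both tubes after the warm incubation had ended.

Why does the order matter? When soluble endothelial lipase sits at 37°C with that much heparin, it can lose activity faster, even though it is shielded from ANGPTL3. If you compare such a sample with a control lacking heparin, you may count the extra decay as inhibition. That sample would need its own baseline, warmed with heparin for just as long.

Her enzyme, however, spent all thirty minutes without heparin. ANGPTL3 was free to act, and heparin does not undo inhibition that has already happened. Ordinary decay is covered by the buffer tube, which was warmed for the same time. During the reading, the two samples have the same heparin concentration and are at a temperature where spontaneous loss is much slower.

So she does the usual calculation, one minus the ratio of the ANGPTL3 slope to the buffer slope. That gives 1 − 0.5, and she can report 50% inhibition under these conditions.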